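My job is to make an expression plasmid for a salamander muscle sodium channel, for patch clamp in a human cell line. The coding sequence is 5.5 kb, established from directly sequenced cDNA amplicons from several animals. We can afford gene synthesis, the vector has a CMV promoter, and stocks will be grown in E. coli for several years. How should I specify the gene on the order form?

An error in the reference would be the obvious fear, but direct reads from several animals take care of that.

What gives me pause is that a long gene has to survive repeated copying in bacteria, while the order form's default design pursues expression in mammals. Meeting one goal doesn't secure the other. An optimizer can keep or introduce repeats and stray bacterial promoters, and cells that delete the offending stretch probably grow faster. If my channel behaves that way, the stock would drift towards broken copies, and I would have spent the synthesis money without getting a dependable plasmid.

I can't know that it will, because many sodium channels clone without trouble. But poison frog NaV1.4 is an uncomfortably close relative. It can rearrange despite ordinary optimization, and it holds together when rewritten to share as little as possible with the native DNA. That evidence is narrow, but I'm paying for synthesis anyway, and we aren't studying codon usage.

So I'll choose the most different synonymous codon at every position, then remove new repeats, promoter-like motifs, extreme GC content and runs of rare codons. With no safe threshold known, I'll take the lowest practical identity, confirm the translation, and tell the supplier not to optimize it. A digest and full sequence, repeated after regrowth, should show whether it is stable.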